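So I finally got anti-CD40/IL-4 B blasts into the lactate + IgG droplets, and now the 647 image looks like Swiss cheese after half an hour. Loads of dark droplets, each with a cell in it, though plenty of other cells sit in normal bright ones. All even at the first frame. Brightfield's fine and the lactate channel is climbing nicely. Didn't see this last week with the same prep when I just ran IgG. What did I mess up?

Probably nothing. My best bet is that the cells and lactate mix together are destroying your 647 dye. Some B cells do this throughout their droplet when the kit is present, so IgG-only runs are spared. It looks like oxidation, though the mechanism is unsettled.

1. Check today's images. If total 647 per droplet falls, beadline included, while empty neighbours hold steady, that's dye loss. If the signal has just moved onto the beads or cell, it's capture or cell binding, calling for more detection antibody or an Fc block respectively. Last week's run makes those less likely.
2. Confirm with live blasts, without kit, with kit, and with kit plus 10 mM N-acetylcysteine (30 minutes beforehand and in the droplets). Rescue supports oxidation, but keep it diagnostic, as it may alter the cells and lactate readout. Include cell-free kit with zero, 0.1 and 1 mM lactate to test the chemistry alone.
3. Screen other labels, such as the non-cyanine ATTO 655, a lower enzyme concentration or a different kit, always with live blasts. Recalibrate both assays after any change.

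For today's data, calculate each droplet's percentage drop from its first to its lowest 647 intensity. Flag losses above the median plus three standard deviations of occupied kit-free droplets, using last week's if settings match. Report the flagged fraction and record their IgG as unmeasurable, not zero.

Dropping the dark droplets would skew you toward low lactate producers, and possibly high IgG secretors. With this many fading, take population IgG from a parallel kit-free run.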